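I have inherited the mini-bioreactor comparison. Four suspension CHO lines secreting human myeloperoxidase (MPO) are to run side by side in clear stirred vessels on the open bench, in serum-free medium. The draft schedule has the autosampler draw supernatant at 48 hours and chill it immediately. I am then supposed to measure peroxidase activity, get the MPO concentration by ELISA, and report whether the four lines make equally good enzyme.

Those two days worry me. Cells and illuminated medium make hydrogen peroxide, which permanently inactivates MPO while leaving it ELISA-positive. I could end up ranking peroxide exposure, and chilling comes too late.

I'll cover the vessels and include catalase throughout, renewing the medium daily and adding 50 nM at harvest. I'll titrate from around 0.5 µM to one dose where specific activity plateaus in all four lines. Catalase would consume my assay's peroxide, so I'll immunocapture MPO and wash before adding TMB, then divide by antigen measured in separate wells.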